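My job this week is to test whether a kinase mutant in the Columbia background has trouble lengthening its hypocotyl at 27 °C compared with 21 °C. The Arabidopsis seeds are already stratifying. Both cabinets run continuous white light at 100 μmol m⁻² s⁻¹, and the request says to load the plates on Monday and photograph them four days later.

First I will dim both cabinets to about 10 μmol m⁻² s⁻¹. Without long nights, wild type warmed from germination barely responds at 100 because the photoreceptor CRY1 masks the response, leaving my mutant little to lose. At 10, warmth should more than double wild-type length. If dimming is impossible, I will grow everything at 21 °C for four days, then warm half for four more. Eight-hour days can also work in bright light. These intensities rest on limited evidence, so I will try wild type under our lamps before committing the mutant.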